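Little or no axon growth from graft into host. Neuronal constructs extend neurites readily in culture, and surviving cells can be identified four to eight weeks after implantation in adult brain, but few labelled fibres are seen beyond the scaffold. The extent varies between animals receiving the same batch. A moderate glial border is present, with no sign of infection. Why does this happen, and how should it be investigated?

Most likely, axons are stalling at the interface because the scaffold is a better substrate than adult brain, which offers few growth cues and contains inhibitory proteoglycans and myelin. Variation within a batch points towards differences in placement, tissue contact or surgical injury. A moderate glial border may contribute without being the whole explanation.

First exclude underdetection, since native fluorescence and nuclear labels miss fine axons. Immunostain existing tissue for the reporter or a graft-specific axonal marker, such as human NCAM for human cells, ideally in sections parallel to the implant. Add GFAP, CS-56, Iba1 and a myelin stain. Count fibres at 100, 250 and 500 µm from the scaffold, normalise to surviving neurons, and compare the best and worst animals blind.

The pattern should identify the fix. Fibres turning back or ending in bulbs at a proteoglycan-rich border suggest inhibition, so reduce insertion trauma and try local chondroitinase ABC. Fibres stopping at a gap or intact material suggest a physical barrier, calling for open ends, closer contact or faster degradation. If outgrowth depends on position, move the outlet into grey matter that those neurons normally innervate. Few axons even inside the scaffold suggest handling damage or overly mature neurons, so try gentler loading and younger constructs. Human neurons may simply need three to six months.

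Before using more animals, pass constructs through the delivery needle and embed them in collagen beside unhandled controls for a week. Failure to exit in both groups implicates the construct, while failure only after loading implicates delivery.

I'd then compare the current protocol with the best-supported fix, starting with about six animals per group per time point, at two and twelve weeks. If the histology is uninformative, try a trophic source 0.5 to 1 mm beyond the outlet, such as GDNF for dopaminergic neurons or BDNF for cortical neurons. Keep it outside the scaffold, because axons tend to stay where the concentration is highest.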